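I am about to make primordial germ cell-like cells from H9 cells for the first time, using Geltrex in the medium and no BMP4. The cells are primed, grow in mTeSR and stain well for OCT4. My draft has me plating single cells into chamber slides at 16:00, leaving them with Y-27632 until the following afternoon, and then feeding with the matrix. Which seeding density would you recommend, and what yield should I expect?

Use 30,000 cells/cm², but change your timetable, because that matters far more. Matrix added the next afternoon gives epiblast-like or amniotic cysts without germ cell-like cells, and adjusting density will not recover them. Added after about two hours, it gives amnion-like cells together with the germ cell-like neighbours they induce.

Coat the slides in 1% Geltrex for at least an hour at 37°C. Plate at 16:00 in mTeSR with 10 µM Y-27632. At 18:00 that evening, gently change to mTeSR with 4% (v/v) Geltrex, mixed cold, still containing 10 µM Y-27632. At 16:00 the next day, replace this with inhibitor-free overlay, and supply fresh overlay every day thereafter.

On day 3, look for irregular cysts and count cells positive for TFAP2C, SOX17 and NANOG together. Expect a few percent of all cells, with TFAP2C/SOX17 double-positive cells reaching around 20% by day 8.

The best interval is only roughly known, so give spare chambers their matrix at 12 and 24 hours and compare the day 3 counts.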